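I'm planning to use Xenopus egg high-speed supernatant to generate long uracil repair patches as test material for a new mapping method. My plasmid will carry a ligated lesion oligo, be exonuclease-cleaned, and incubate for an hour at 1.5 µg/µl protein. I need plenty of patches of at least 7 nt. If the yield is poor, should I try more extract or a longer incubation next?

Both options adjust the reaction while keeping the starting material exactly as its synthesis left it. When a substrate's shape steers enzymes towards one product, extra time tends to deliver that same product.

Ligation leaves your plasmid relaxed, and this extract then generally stops at 2 nt. Repair is finished in about an hour, so waiting won't help. Extract concentration is worth testing later, but you could waste a lot of it and abandon a workable source.

Supercoil the DNA first. Expect about two-thirds of patches to exceed 2 nt, and about a third of the total to reach 7 nt, probably because the proteins assemble differently. Use gyrase plus ATP for three hours at 37°C, then phenol-extract and precipitate. Check against a mock-treated aliquot on an intercalator-free gel, and leave the lesion uncut. If you still need more, try lowering the downstream GC content.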